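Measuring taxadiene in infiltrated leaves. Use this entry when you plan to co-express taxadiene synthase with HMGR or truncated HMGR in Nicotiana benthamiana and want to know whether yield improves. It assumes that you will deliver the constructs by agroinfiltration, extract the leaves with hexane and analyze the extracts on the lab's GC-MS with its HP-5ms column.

1. Express the booster without the synthase, alongside synthase-only and combined treatments. HMGR, particularly the truncated form, raises a host compound that nearly coelutes with taxadiene, and empty-vector controls miss it.
2. Record full scans, because both compounds give m/z 272, 257, 122 and 107.
3. Check the control and the product peak for 218, 203, 175 and 147, which distinguish the host compound.
4. Resolve any overlap, trying a new oven program or column first, since merged areas inflate yield.
5. Quantify clean peaks only, and record the rest as undetermined.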